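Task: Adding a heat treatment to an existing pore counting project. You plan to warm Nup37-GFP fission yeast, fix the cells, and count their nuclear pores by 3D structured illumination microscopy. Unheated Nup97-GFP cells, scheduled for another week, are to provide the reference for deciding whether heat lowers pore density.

Action: Change the reference. Differently tagged nucleoporin strains give reproducibly different counts, which could imitate a heat effect. The reason remains unclear.

Run unheated Nup37-GFP cells in every experiment, matching cell cycle stage and detection settings. Divide each count by nuclear surface area, then by that experiment's mean unheated density, and report these ratios across replicates.

Crowded pores are undercounted even with one marker, so also measure total nuclear fluorescence per area in the unreconstructed images. If the count alone falls, report fewer detected spots and make no claim of pore loss.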